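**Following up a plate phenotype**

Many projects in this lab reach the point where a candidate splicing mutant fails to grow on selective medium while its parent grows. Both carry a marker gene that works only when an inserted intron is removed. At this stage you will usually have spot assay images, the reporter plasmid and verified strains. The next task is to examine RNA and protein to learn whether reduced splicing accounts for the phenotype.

Use a weak reporter for growth and an intermediate one for gels and blots, choosing each from a graded series. Cells can grow on less product than you can see, so the best plate reporter may give almost no band even in the parent.

1. **Vary the intron's strength.** In fission yeast, begin with 12, 16, 21 and 30 nucleotides from branchpoint to 3′ splice site. Introduce no closer acceptor, because it would take over. Avoid spacing near 6 nucleotides, which also splices badly.
2. **Run every assay on every construct in both strains.** Introns differ, so spacing alone cannot predict output. For ura4, include 5-fluoroorotic acid, since counterselection can catch defects that uracil selection misses.
3. **Pick the plate construct.** It should let only the parent grow, because plates separate strains that straddle the growth threshold.
4. **Pick the molecular construct independently.** This step matters most. Require parental product well above background and a clear reduction in the mutant, since a decrease is visible only from a visible starting level. Both strains may well grow with it. One construct suffices if the plate reporter already gives clear parental bands.
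5. **Measure spliced RNA by quantitative RT–PCR.** Its sensitivity helps most when you must keep a weak reporter. Confirm the exon-junction primer's specificity on intron-containing and intronless plasmids. Normalize to another transcript from the same plasmid to allow for copy number. At near-perfect efficiency, use 2^(Ct of reference − Ct of spliced product).
6. **Control for detection and expression.** Load the efficient construct, and use an N-terminal tag to reveal truncated protein from unspliced RNA. If these work but both strains lack spliced product, switch to a stronger reporter, because the comparison is below detection.
7. **Show the series together.** Readers need it to see how the growth and molecular results relate.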